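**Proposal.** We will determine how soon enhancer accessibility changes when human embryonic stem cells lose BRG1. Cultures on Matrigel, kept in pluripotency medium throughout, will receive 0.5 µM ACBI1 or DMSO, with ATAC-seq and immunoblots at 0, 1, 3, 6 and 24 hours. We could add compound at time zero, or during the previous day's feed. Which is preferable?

**Review.** Starting a degrader just as an experiment begins made me pause, since a protein's influence can persist long enough for cells to pass a decision point. This probably accounts for the behaviour of ACBI1 in neural induction, where crest and dorsal markers appear with a 24-hour pretreatment but not with addition at induction. There, one depletes ahead of the cue and maps start and washout independently.

That failure requires a cue that can outrun the depletion. These cells stay in maintenance medium and receive none. Any lag is part of what you want to measure, and dosing a day early would hide it. Add ACBI1 at time zero, and collect treated and vehicle wells together at each listed time.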